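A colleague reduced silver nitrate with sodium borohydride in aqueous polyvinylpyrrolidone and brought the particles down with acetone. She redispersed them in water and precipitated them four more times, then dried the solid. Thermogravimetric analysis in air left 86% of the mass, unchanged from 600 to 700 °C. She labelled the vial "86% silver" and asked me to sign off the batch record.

A plateau like this comes from everything that cannot burn or evaporate. Her borohydride became sodium borate, which is poorly soluble in acetone-rich liquid and can come down with the particles at every wash. Heating removes its water but leaves the salt in the pan. The label should therefore read "at most 86% silver". An error of a tenth or more is plausible, although the evidence on its size is thin.

Before signing, I would ask her to digest a weighed portion in nitric acid and measure silver by atomic absorption. Silver found divided by powder taken is the figure for the label. If it matches 86%, her reading is supported. If it falls short, she should analyse for boron and sodium. A copper-source diffraction scan starting near 5° 2θ can also reveal borate peaks below silver's first at 38°, though it will miss amorphous salt.

More acetone washes would prove nothing. For cleaner material, she should dialyse against water and repeat the assay.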